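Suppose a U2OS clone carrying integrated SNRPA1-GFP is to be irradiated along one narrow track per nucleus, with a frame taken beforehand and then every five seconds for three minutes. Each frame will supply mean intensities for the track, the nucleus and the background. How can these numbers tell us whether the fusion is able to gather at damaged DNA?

Track brightness reflects starting level, bleaching and redistribution. Subtracting background and dividing out the first two leaves R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)].

Redistribution, however, depends on the cell's condition. Untreated, this line gives little or no stripe, whereas inhibiting transcription or splicing reveals one. No arithmetic can recover that from untreated movies.

So measure R after an hour of vehicle, 50 μM DRB or 100 nM spliceostatin A, with matched laser settings and a GFP-only control. If only treated cells exceed one beyond noise, conclude inhibitor-dependent recruitment. If none do, verify damage by γH2AX and try transient expression.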